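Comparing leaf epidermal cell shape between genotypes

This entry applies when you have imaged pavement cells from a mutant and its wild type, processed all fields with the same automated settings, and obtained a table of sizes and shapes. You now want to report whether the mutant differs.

1. Before accepting a null result, hand-outline every complete, in-focus cell touching each image's diagonal, blind to genotype. Software can miss large, highly lobed cells, hiding increased lobing while reduced lobing stays obvious. Retesting its table retains that bias.
2. Within your sample, compare cells the software found and missed. Evidence for the bias is limited, so check locally.
3. Estimate the genotype difference both ways, using plants as replicates. Prefer your outlines if estimates disagree or detection depends on shape.
4. Report unchanged lobing only if your sample's confidence interval excludes a meaningful effect, because nonsignificance alone cannot establish that.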